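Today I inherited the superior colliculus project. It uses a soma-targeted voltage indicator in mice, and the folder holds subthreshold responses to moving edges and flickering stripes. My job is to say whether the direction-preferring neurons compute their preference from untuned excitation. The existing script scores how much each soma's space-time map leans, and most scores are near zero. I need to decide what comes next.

First I must map individual synapses in space and time, using dendritic glutamate imaging with stripe noise at several angles. I'll test whether width, long axis, surround or time course changes along the preferred axis, and verify with motion that each input is untuned.

Somatic voltage merges overlapping fields. A zero score could therefore conceal spatial differences that create nearly as much selectivity as staggered kinetics would. That is a prediction from models, and imaging noise may defeat me, so I'll require agreement between split halves before trusting any gradient.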